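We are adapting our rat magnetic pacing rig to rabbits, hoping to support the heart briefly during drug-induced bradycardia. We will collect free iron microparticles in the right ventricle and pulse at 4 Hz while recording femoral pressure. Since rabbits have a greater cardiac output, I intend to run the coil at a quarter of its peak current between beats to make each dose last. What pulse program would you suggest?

Drop the current between beats to zero, even though you will lose some iron. After steady collection, try square 40 ms pulses at double the collection current, separated by 210 ms with no field. Your proposed baseline would preserve the dose but probably prevent pacing, since the particles apparently need to come loose to make each new impact. Stretching the pulses has the same drawback. This is an extrapolation to rabbits, so check it by trying your program and then mine on one injection, counting synchronized femoral beats under each.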